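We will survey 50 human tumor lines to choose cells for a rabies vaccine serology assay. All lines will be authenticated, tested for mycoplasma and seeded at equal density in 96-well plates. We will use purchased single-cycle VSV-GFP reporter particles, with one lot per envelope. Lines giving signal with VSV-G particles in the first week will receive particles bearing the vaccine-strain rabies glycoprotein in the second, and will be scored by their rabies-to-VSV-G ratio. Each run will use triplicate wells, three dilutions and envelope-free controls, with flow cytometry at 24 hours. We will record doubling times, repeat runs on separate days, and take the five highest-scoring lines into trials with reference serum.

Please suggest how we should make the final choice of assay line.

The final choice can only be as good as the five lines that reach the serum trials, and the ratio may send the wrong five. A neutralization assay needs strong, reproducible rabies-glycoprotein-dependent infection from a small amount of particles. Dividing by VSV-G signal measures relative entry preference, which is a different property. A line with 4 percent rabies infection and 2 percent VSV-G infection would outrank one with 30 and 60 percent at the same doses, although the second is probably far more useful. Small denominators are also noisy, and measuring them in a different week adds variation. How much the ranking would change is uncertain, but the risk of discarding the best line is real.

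If VSV-G can mislead as a denominator, it is worth asking whether it can also mislead as a gate. A positive result shows that the cells support the reporter. A negative result does not show the opposite, because the particles may simply have failed to enter by the VSV-G route. Rabies glycoprotein can use other receptors and might work well in those same cells. Broad tropism should make such cases uncommon, but it gives no reason to exclude them untested when the rabies particles answer your question directly.

I would run both envelopes on all 50 lines and keep their results separate. Select five on rabies titer alone, using unsaturated wells corrected for each line's envelope-free background and averaged over the repeat days. Among those, choose the line that reference serum neutralizes essentially completely, with the most reproducible 50 percent endpoint and clear separation of 0.5 IU/mL from no antibody. Where two perform alike, take the one that is easier to grow and detach.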